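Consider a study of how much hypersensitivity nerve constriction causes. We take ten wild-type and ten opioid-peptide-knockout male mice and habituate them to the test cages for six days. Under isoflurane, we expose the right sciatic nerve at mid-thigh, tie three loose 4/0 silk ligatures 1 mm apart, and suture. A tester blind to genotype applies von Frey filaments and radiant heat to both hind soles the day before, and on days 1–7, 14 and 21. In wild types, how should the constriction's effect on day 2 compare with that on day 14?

The comparison depends on how quickly constriction acts and how quickly the surgery fades. Isoflurane clears within minutes. Three ligatures span about 2 mm of a nerve roughly 1 mm thick, which swells against them within hours, with degeneration and inflammation starting over one to two days. Silk persists and recovery takes weeks, so both days should fall within the hypersensitive period.

Wound soreness lasts roughly several days and could inflate day 2, which the unoperated paw cannot control for. However, the incision is roughly 2 cm from the tested sole, and exposing the nerve alone should shift plantar thresholds far less than ligating it. Sham surgery would measure that contribution, but is unlikely to change the comparison.

The assay can also saturate. If thresholds fall from roughly 1 g to 0.1 or 0.2 g, filaments extending to about 0.02 g leave adequate room, and heat latency provides a second check.

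I would expect marked, broadly similar touch and heat hypersensitivity in the right paw on days 2 and 14, with the left near baseline. Day 2 may be slightly less developed, and will reflect more acute nerve inflammation, while day 14 reflects established neuropathy.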